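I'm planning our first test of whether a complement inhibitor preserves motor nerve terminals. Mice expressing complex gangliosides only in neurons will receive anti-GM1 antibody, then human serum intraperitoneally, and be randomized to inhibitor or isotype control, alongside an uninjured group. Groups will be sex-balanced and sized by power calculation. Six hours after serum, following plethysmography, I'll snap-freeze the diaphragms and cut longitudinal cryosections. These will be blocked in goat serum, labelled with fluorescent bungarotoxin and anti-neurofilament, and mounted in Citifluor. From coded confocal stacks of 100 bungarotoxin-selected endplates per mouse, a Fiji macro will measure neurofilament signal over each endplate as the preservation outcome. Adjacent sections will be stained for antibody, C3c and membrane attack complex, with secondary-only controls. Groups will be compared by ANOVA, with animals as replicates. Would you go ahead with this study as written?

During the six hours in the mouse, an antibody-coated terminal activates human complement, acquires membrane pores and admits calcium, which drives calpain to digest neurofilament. Measuring fluorescence assumes that this digestion removes the stain. The assumption feels safe because the protein really is being attacked, some antibody injuries do clear it within hours, and a macro seems more objective than an observer. Yet an antibody needs only its epitope, so a filament in pieces may stain much like an intact one.

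First principles leave open which happens here. What has been observed experimentally in this injury, on a small evidence base, is that six hours after anti-GM1 and complement, neurofilament can break up while staying in place and staining. Your isotype group could therefore have badly damaged terminals and impaired breathing with as much signal as the inhibitor group, concealing real protection.

I would not run it as written. Inspect a few injured and uninjured sections at six hours for disconnected puncta, and set reference images from them. Then classify all 100 endplates per mouse blind as continuous, fragmented or absent, checking gaps through the stack. Use the percentage continuous per animal as the primary outcome, counting fragmented terminals as injured.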